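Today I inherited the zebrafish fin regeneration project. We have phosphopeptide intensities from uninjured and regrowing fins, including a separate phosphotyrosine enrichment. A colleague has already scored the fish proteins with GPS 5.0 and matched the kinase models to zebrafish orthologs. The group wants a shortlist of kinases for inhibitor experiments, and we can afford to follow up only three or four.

A shortlist is useful only if each kinase has its own evidence, so I need substrate sets that differ. Simply taking the strictest threshold could work against me. On human data, GPS 5.0 tyrosine sets overlap more as the threshold tightens, and the overlap joins distantly related kinases. If the models all favour the same familiar sites, tightening strips away what distinguishes them. That mechanism is unproven, and fish may behave differently, so measuring overlap is my main job.

First, I will get unfiltered scores on one zebrafish reference proteome and retain known phosphosites. Each kinase class gets its own analysis, as would any second predictor.

Next, I will build tyrosine sets at false-positive rates of 15%, 9% and 4%, and serine/threonine sets at 10%, 6% and 2%.

At each setting, I will compute J = intersection size / union size for all pairs and count kinases with any J of about 0.5 or more. Independent sets covering fractions p and q of sites give roughly pq/(p + q − pq), which is my baseline. Drawing the strong pairs as a network will show whether clusters respect kinase families.

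Then I will count kinases per site at high stringency, bin sites by how many databases list them, and compare neighbouring bins with Kolmogorov-Smirnov tests. Counts rising with listings would suggest study bias, though sparse fish annotation may leave this inconclusive. If tightening increases overlap, I will drop the most connected sites and recompute to test for a common core.

Finally, I will take the setting with the least overlap and acceptable coverage. Low for tyrosine and high for serine/threonine are my provisional choices until the fish numbers are in. Kinases that still overlap strongly will enter the shortlist as one candidate group. Distinct predictions can still be wrong, so the bench work remains necessary.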